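An immunologist might assume that overnight stimulation gives the clearest comparison of two T cell receptors. However, the activation marker CD69 approaches a ceiling, allowing the weaker receptor to draw level. A gap evident at four hours can be gone by morning.

Similarly, a worm embryo's DNA-unwinding enzyme may assemble, fail to activate, and leave the chromosomes before mitosis, possibly through instability. Inspection at mitosis then wrongly suggests failed assembly. In each case, waiting destroys the distinction sought.

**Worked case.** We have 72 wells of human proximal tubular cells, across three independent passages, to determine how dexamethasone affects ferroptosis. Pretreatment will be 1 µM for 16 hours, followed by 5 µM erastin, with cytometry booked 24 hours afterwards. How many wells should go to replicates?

Replication here would all describe one moment in a changing response, and precision cannot recover a difference that has already passed. Like the overnight stain or mitotic image, the booking comes late, and would support a confident claim of protection alone.

Moving it earlier, as in those examples, is insufficient. Dexamethasone can increase death at 16 hours and reduce it at 24, probably because receptor-dependent ferritin induction lowers labile iron enough to override glutathione depletion. The crossover is known from only one line and must be located afresh.

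Give each passage 16 viability wells: steroid and vehicle, in duplicate, at perhaps 12, 16, 20 and 24 hours. Calculate their viability ratio at each time and test the treatment-by-time interaction, since area under the curve can hide reversal. Use the remaining eight for labile iron, early and late, with and without each drug. Grow extra cultures for ferritin and glutathione.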